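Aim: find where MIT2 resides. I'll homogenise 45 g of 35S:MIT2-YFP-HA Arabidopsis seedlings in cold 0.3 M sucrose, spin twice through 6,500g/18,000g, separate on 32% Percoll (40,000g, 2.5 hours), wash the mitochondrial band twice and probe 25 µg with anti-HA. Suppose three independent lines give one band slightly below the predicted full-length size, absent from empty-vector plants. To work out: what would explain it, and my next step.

Your empty-vector control and three lines make it safe to identify the band as the fusion, leaving its location and size to explain.

Percoll purification works most cleanly on non-green material such as tubers, and relies on mitochondria differing in density from everything else. Green seedlings add broken thylakoids, so could you be seeing a passenger from another compartment? The density difference still holds here: nuclei and intact chloroplasts mostly pellet in the slower spins, thylakoids stay higher in the gradient, and washing removes cytosol. Some plastid membrane will remain, and anti-HA could detect an overexpressed protein in it. However, that explanation needs MIT2 to reside mainly in the minor contaminant, whereas it is a mitoferrin-type carrier found in a predominantly mitochondrial fraction. Carry-over is the less likely reading.

The size deserves more restraint. Reading a smaller band as evidence of import comes from proteins with cleavable presequences. Mitochondrial carriers generally use internal targeting signals, although some plant members have removable N-terminal extensions. They are also hydrophobic and often run slightly fast on SDS gels. A few kilodaltons on a fusion of roughly 65 kDa is well within that effect. Since the C-terminal HA is retained, any real trimming would be N-terminal, and free YFP-HA would run far lower, near 30 kDa.

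The likeliest explanation is that MIT2-YFP-HA is mitochondrial, presumably in the inner membrane, and essentially intact, running slightly fast or having lost a short extension. The shift alone does not demonstrate processing. Next, image YFP in these lines against MitoTracker and chlorophyll fluorescence, and blot equal protein from total extract and purified mitochondria for HA alongside mitochondrial, plastid and cytosolic markers. I expect YFP to coincide with MitoTracker and HA to enrich with the mitochondrial marker.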